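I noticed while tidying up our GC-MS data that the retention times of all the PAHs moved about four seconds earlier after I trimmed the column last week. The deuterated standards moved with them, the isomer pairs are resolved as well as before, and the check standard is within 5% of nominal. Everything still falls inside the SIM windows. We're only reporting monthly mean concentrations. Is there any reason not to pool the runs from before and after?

No, go ahead and pool them. A slightly shorter column makes everything elute a little earlier, and four seconds is an ordinary shift after a trim.

You've already checked the things that could have affected the concentrations:

- The deuterated standards moved with the PAHs, so the relative retention times still support your identifications.
- The isomer pairs are as well resolved as before, so their areas are being divided in the same way.
- The check standard is within 5%, comfortably inside the usual 20% or so allowed for continuing calibration.
- The peaks remain inside their SIM windows, so you're still collecting their signal.

Any remaining difference between the two sets of runs will be tiny beside the day-to-day variation that goes into a monthly mean. You don't need a correction factor, a new calibration or any reinjections, and a month that straddles the trim can be averaged like any other.

Update the expected retention times in the processing method from a post-trim standard, if you haven't already, so that the software keeps choosing the right member of close pairs such as benzo[b]fluoranthene and benzo[k]fluoranthene. Save it as a new version, which lets you reprocess the older runs with their original times, and note the date and length trimmed in the instrument log.

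The shifts will add up over future trims, so after each one, look at the peaks nearest the start of each SIM window and move the boundary if they're getting close. Entering the shortened column length in the GC settings will also keep the calculated carrier flow accurate.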